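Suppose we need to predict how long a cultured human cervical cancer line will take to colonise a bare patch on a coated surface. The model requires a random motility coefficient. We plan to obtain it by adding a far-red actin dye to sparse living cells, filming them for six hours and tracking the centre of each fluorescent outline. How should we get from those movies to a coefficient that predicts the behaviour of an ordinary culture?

Begin with what a track represents. Each position is the centre of a cell outline, and actin both shapes that outline and drives its movement. The track therefore describes a cell together with whatever the dye does to it.

For a persistent random walk in two dimensions, with root-mean-square speed v and persistence time P, the mean squared displacement at lag t is

MSD(t) = 2v²P[t − P(1 − exp(−t/P))].

At long lags its slope approaches 4D, so the motility coefficient is D = v²P/2. The time to spread a distance L by movement alone scales as L²/D. At a given persistence, any error in speed is therefore squared in the prediction.

Now consider the obvious dye, SiR-actin. In live HeLa cells, the standard cervical cancer line, it slows migration at 500 nM. Slower tracks give too small a D and too long a colonisation time. Diluting it does not give you undisturbed cells, because even 100 nM causes blebbing and bright aggregates within six hours. Verapamil brings these on as early as one hour. Blebs shift the measured centre without the cell travelling anywhere. Tracking more cells cannot average away a bias they share, so the correction belongs at the labelling stage.

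SiR-XActin largely avoids these artefacts in HeLa cells and has no significant effect on their migration. The procedure follows from this.

1. Add 500 nM SiR-XActin to the culture medium, and omit verapamil.
2. Incubate for about two hours under normal culture conditions.
3. Film with excitation near 652 nm, without washing, and keep the probe in any replacement medium.
4. Segment the cells, link their centres and average the squared displacements at each lag.
5. Fit the expression above for v and P, adding a constant for localisation error.

Calculate D = v²P/2 from these SiR-XActin tracks, and enter that value in the colonisation model.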